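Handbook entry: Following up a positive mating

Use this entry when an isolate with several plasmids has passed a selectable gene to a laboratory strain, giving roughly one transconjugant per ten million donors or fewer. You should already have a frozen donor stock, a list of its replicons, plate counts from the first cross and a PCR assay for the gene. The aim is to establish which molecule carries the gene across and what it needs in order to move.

At these frequencies, colonies may hold rare rearrangements, and the recipient can determine which ones you recover. Sampling one strain exhaustively, even by sequencing, can make one route look exclusive. Steps 1 and 4 matter most.

1. **Use several recipients.** Split each of about four independent donor cultures among at least two, preferably three, counterselectable strains, such as DH5α, HB101 and a non-K-12 strain. Shared cultures keep donor variation out of the comparison. Matching species, recA status or transfer frequency does not make recipients interchangeable.

2. **Type 20–30 colonies per recipient.** Pick across matings to limit siblings, and test for the gene and every replicon. Finding a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for 10%, within that recipient only. Report strains separately and add another if they disagree.

3. **Compare structures with the donor's plasmids.** Use sizes and digests, or long reads, because replicon PCR cannot show linkage. A slightly larger plasmid that gained the gene suggests transposition, while two replicons on one molecule indicate fusion. A lone replicon may have used a helper that stayed behind or was lost.

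4. **Mate each product again.** Transform representatives into one plasmid-free host to equalize the background, then cross with a common recipient and the original recipient. A jump, sometimes a millionfold, suggests that rearrangement limited the first round. No transfer suggests helper dependence. Estimate the rearrangement frequency as the first-round frequency divided by the conjugative plasmid's own transfer frequency.

5. **Test the explanation.** Try the original gene-bearing plasmid alone, with the suspected helper, and with a transfer-defective helper. Transfer only with the intact helper demonstrates dependence. Give detection limits for negatives.

The recipient effect rests on little evidence, its mechanism is unknown, and other labs' findings vary. Check it for your donor at step 2, and do not treat recovered proportions as natural rates.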